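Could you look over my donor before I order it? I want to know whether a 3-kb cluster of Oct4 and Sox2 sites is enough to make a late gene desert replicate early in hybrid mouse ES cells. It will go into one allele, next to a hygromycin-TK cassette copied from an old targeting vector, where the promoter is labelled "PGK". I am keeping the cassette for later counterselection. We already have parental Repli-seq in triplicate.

Sequence that promoter first, and if it is mouse Pgk1, order the donor with human PGK. The mouse version can pull a late domain earlier while driving nothing more than hygromycin-TK, so your cluster could look sufficient when it does nothing. Human PGK gives resistance and usually leaves timing alone. That depends on a short transcript, so retain the polyA signal and avoid aiming it into a long gene.

The two promoters have been compared in very few settings, so also target the cassette without the cluster to the same position. For replicate cultures of each line, compute log2(early/late) per allele in 50-kb bins. Your advance is (edited allele − homolog) minus that same difference in the parent, assessed per bin and across the domain.

The empty cassette should give nothing beyond replicate scatter. If your desert is very late, establish this with multi-fraction Repli-seq, and redesign the cassette if it shifts.

Finally, sequence nascent RNA by allele in both lines to detect readthrough. If the cluster boosts transcription, remove the cassette before claiming an independent effect.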